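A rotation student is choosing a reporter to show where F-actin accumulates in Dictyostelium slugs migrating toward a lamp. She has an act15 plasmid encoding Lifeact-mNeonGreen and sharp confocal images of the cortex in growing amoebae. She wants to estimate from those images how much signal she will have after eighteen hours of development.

Slug brightness equals growing-cell brightness multiplied by the fraction retained. Her images supply only the first factor. The second can be small when mNeonGreen's C-terminus is free, as it is here. She should therefore occupy that end by building mNeonGreen-linker-Lifeact, or choose Achilles whenever a fluorophore must sit last or alone. Because laboratories disagree about this loss, she should measure the fraction herself: divide median slug intensity by median growing-cell intensity, after background subtraction, for both orders and an Achilles fusion, with vector, promoter and settings matched.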